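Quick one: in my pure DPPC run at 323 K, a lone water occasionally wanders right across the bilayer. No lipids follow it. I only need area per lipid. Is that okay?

Yes, that's fine. Real bilayers are permeable to water, and occasional single molecules crossing fluid DPPC at 323 K are expected in an atomistic simulation. A pore would show up as a persistent column of water with headgroups bending in to line it. Your crossings won't disturb the area per lipid, so keep the run and all its equilibrated frames.

To get the number:

- Multiply the box x and y lengths in each frame and divide by the number of lipids in one leaflet, assuming you used semi-isotropic pressure coupling.
- Discard the initial drift, often 20 to 50 ns, and average over at least another 100 to 200 ns.
- Estimate the error by block averaging, since neighbouring frames are strongly correlated.

Experiment gives about 0.63 nm² at this temperature, and good force fields usually land around 0.60 to 0.64. If you drift toward 0.55 or below, look for gel-like ordering and check that your cutoffs and dispersion correction match the force field's recommendations.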